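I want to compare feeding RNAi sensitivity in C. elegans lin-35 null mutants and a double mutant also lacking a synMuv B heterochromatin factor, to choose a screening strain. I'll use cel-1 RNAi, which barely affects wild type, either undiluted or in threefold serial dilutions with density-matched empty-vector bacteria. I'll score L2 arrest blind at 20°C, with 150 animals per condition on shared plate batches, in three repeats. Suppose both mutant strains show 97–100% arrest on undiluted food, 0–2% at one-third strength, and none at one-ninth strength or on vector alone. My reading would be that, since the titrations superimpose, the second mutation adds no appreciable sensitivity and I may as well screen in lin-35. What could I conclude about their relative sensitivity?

L2 arrest records whether each animal's cel-1 activity fell below what development requires. It does not show how far above or below that threshold the animal was, so equal scores imply similar sensitivity only where the score is free to move.

The technical design is sound. Density matching keeps the food supply constant, shared plates and blind scoring limit bias, and the absence of arrest on vector rules out a background arrest phenotype. With 150 animals per condition in three repeats, sampling error is small.

The difficulty is where the doses fall. Undiluted food puts both strains at the ceiling, and one-third strength puts both at the floor. The whole transition lies within a single dilution step, with no observation inside it. One strain could reach half-maximal arrest at 0.8 strength and the other at 0.45, and with curves this steep both could give the stated results despite a nearly twofold difference. Identical strains would give those results too, and more repeats at these doses would not separate the two cases.

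Could such a hidden difference matter for screening? Here, a threefold change in dose takes the phenotype from almost absent to almost complete, so a smaller shift in sensitivity could plausibly turn a marginal clone from a miss into a hit.

The supportable conclusion is that both strains have a midpoint between one-third and full strength, and so differ by less than about threefold in the cel-1 dose they require. That does not establish that the second mutation adds nothing appreciable. Before choosing, I would repeat the side-by-side comparison at about 0.33, 0.42, 0.52, 0.65, 0.8 and full strength, and settle on lin-35 if the curves still coincide where arrest is partial.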